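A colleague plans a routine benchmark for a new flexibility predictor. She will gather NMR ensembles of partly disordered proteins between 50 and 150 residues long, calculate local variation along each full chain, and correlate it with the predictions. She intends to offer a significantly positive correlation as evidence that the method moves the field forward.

Zero is too easy an opponent. Several established disorder and B-factor predictors do not significantly outrank a rule scoring predicted helix 1, strand 2 and coil 3. She should calculate per-protein Spearman correlations for that rule and her method on identical held-out chains, then apply a Wilcoxon signed-rank test and report the median difference with its interval. The rule is unproven as a substitute for controlling for predicted disorder and terminal distance, so she needs those too. Taking roughly 0.7 as a realistic top median, she should claim improved ranking only after clearly beating the rule.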